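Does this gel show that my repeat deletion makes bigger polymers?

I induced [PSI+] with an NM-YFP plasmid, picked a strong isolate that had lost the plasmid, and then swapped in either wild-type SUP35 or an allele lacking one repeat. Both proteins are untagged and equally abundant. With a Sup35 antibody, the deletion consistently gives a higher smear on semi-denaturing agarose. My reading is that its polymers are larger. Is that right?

Yes. A tagged NM fragment is a concern when it is expressed in the cells being compared, where it can erase a mutation's effect on aggregate size. Your plasmid was gone before you introduced either allele, and both strains inherited their prion from the same isolate. You therefore already have the deciding comparison, with untagged proteins at matched levels. Show the two strains side by side on one gel, include the expression control, and report that the deletion increases the size of SDS-resistant polymers in this variant and background.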